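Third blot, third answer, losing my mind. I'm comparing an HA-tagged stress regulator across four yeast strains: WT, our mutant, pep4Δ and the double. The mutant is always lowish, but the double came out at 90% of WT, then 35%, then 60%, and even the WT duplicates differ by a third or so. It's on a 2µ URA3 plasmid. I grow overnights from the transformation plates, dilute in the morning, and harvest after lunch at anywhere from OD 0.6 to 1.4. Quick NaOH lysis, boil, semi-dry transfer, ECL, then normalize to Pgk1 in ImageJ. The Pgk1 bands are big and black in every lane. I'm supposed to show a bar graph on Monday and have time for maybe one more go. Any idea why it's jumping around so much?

Your WT duplicates disagree, so I'd suspect the measurement first. Big black Pgk1 bands are probably saturated and can't correct for loading or transfer. Harvest density comes next, since a stress regulator can change between OD 0.6 and 1.4, followed by 2µ copy number, which varies widely between transformants.

Today, run a twofold dilution series of leftover WT lysate and find a loading where both HA and Pgk1 signals halve with each step. Load one dilution three times. If those lanes disagree, the blot is at fault, and if they agree, look to the cultures or lysis.

For the final run, start three cultures per strain in medium lacking uracil, each from a separate pool of about ten colonies to average out copy number. Dilute to OD 0.15 and harvest each at 0.6 to 0.8, whatever the clock says. Take equal OD units, freeze the pellets, then lyse together with identical NaOH timing and boil promptly.

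Put all twelve on one gel, stain the membrane for total protein and normalize to that. Use a digital imager with saturation warnings on, and wet transfer if the stain has been patchy.

On Monday, show individual points over the bars and leave the old blots out of the average. If the double still scatters, report that the mutant looks lower and rescue is unresolved, then integrate the tag.

If rescue holds, say the loss depends on Pep4. Deleting PEP4 might stabilize the protein indirectly by altering nutrient signaling, so before claiming vacuolar degradation, check later that a GFP fusion accumulates inside the vacuole in the double and releases free GFP in your mutant. Cytoplasmic buildup or reduced phosphorylation in the double would suggest an indirect effect.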